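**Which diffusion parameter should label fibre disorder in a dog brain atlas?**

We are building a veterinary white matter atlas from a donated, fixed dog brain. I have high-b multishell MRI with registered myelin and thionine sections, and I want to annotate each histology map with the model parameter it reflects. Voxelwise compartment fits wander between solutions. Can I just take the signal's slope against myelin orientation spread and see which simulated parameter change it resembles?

**Best answer**

A quick slope could wrongly label your spread map as "extra-axonal space replacing axons", with a probability close to one. Disordered white matter is often myelin-poor, so that slope mixes spread with density. Their anisotropy signatures are nearly alike. The main distinction is that density shifts the direction-averaged signal, and it takes very little of that shift to tip the classification.

The remedy is to give all the histology maps one shared regression. Get area fraction and structure tensor dispersion from each stain, and look at how they correlate. Condense every shell to its l=0 mean and l=2 anisotropy. Then solve Y = Xβ, where X contains a constant and all four mean-centred maps. The constant gives the baseline, and each slope now describes one map with the others fixed.

Turn each map's slopes into a change Δy by multiplying by the distance between its 0.1th and 99.9th percentiles. Resample voxels with replacement to find that change's covariance, C.

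For the candidates, simulate roughly 20,000 parameter sets plausible for fixed dog tissue. Vary each parameter slightly, balancing any rise in one fraction with a fall in another. Model the resulting derivatives' mean μ and covariance Σ as functions of baseline. A candidate's score is the likelihood of Δy under N(aμ, a²Σ + C), integrated over amplitudes a of both signs. Divide by the total across candidates.

Before printing a label, plot prediction against measurement and get the chi-squared distance. Something always wins, so write "unexplained" where nothing fits. Spread by itself should barely alter any shell's mean. Do not use thionine dispersion as a substitute for myelin dispersion, because it can point to extra-axonal fraction even after adjustment.

Support for this is narrow and may not carry over to dogs. Run each map separately too, and see whether the labels change. Note in the atlas that simultaneous parameter changes and unstained structures are not covered.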